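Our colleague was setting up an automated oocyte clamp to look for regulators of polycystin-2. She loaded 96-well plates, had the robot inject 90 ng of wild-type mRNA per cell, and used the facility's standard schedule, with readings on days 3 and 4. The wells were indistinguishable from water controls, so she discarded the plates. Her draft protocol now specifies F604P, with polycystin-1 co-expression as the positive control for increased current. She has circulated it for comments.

The dose was reasonable, but the plates were discarded about three days too soon. A robot faces the same delay as a manual rig: 90 ng of wild-type message can yield nothing through day 5 and still produce measurable current on day 7.

The proposed replacement also undermines the positive control. Polycystin-1 with an immunoglobulin kappa signal peptide raises wild-type current about twofold, yet decreases the inward current of F604P. Other regulators found with the mutant might likewise fail to carry over.

She should repeat the wild-type injection, fill extra wells to allow for deaths, and program the run for day 7 in buffered 100 mM NaCl with calcium omitted. Each plate needs water controls, wild type mixed 1:1 with dominant-negative D643K mRNA, and D643K alone. True channel current should fall in the mixture, while D643K alone should resemble water. These wells will help distinguish expression from the leak of aging cells. Since the timing has support from only one laboratory, a pilot plate should precede the screen.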